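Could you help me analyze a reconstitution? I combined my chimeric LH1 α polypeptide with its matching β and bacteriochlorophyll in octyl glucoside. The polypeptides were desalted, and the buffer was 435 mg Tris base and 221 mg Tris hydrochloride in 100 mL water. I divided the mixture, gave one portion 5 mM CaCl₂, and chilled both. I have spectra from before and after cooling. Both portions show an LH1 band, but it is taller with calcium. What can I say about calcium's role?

Spectra like yours arise because bacteriochlorophyll absorbs at longer wavelengths as the polypeptides organize it. Free pigment absorbs near 780 nm, diluting the detergent produces subunits near 820 nm, and cooling lets those subunits associate into LH1, which absorbs further to the red.

The comparison can mislead when a weakly assembling construct sits in salty buffer. An ionic strength of about 0.06 M can erase calcium-free assembly and make calcium look essential. Your recipe, however, supplies about 14 mM each of protonated Tris and chloride, so I = ½Σcz², with molar concentration c and charge z, is only about 0.014 M. You can also see the calcium-free band. Keep your buffer and analyze the spectra in the ordinary way.

1. Subtract the buffer baseline from each spectrum, and pair spectra taken at the same temperature, detergent concentration and incubation time.

2. In the spectra taken before cooling, measure the B820 band relative to the free pigment band.

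3. In the chilled spectra, measure LH1 relative to free pigment, treating any overlap between bands the same way in both portions.

4. Compare the portions to obtain the fold change with calcium, and state which measure you used. Independent reconstitutions will show how reproducible it is.

5. Record the LH1 peak wavelengths separately, because calcium can increase the amount of complex without moving its peak.

6. Give the conditions with the result. The 5 mM CaCl₂ contributes 0.015 M, bringing that portion to an ionic strength of about 0.03 M.

You can then report that your chimera assembles without added calcium and that calcium enhances its assembly by the factor you measured.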